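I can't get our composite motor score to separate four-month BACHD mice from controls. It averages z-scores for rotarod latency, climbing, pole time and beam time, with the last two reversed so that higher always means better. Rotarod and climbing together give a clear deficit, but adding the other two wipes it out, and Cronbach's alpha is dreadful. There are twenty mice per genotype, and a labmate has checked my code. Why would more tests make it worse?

Pole and beam are probably pulling in the opposite direction, cancelling the deficit and wrecking alpha. Impaired BACHD mice can finish both faster than controls, perhaps through sliding, poor braking or urgency to escape, and your score counts that as good performance. The direction varies between labs, so plot each test by genotype and check the correlations.

- If mutants look faster, review the videos and replace both times in the composite with counts of slides, falls and foot slips, reversed. Compare times for controlled runs separately, as even these may be quick. Check too that the input columns contain times rather than speeds.
- If the genotypes overlap, those tests are diluting the signal. Try foot slips on a narrower beam, and turn time, though that can also be shorter in mutants.
- If a few dawdling controls dominate, log-transform times and use each mouse's median.

Check weight as a covariate, since BACHD mice are heavy and that can worsen rotarod and climbing. If the tests still disagree, report all four separately and confirm any revised composite in a new cohort.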